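Two alanine substitutions are the customary way to stop a protein binding the six ATG8 autophagy proteins. Yet a mutant can lose one partner and keep most others, possibly through flanking contacts. Its normal function then falsely suggests that binding is unnecessary.

Similarly, volunteers reaching with a rotated cursor are told to stop aiming so that unconscious adaptation can be measured. Some aiming probably persists, making adaptation look greater when aiming is strongest. Both methods mistake a reduction for a removal.

**Exercise**

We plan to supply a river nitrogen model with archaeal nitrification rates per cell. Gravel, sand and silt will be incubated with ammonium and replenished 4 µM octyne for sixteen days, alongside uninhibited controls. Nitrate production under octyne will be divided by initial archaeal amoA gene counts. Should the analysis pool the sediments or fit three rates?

**Solution**

Either analysis presumes that a blocked contributor adds nothing, so anything it does add is misassigned. Octyne is our mutation or instruction, and bacterial oxidation our lingering binding or aiming. Archaeal rates would come out high, and uneven inhibition could make identical archaea seem different.

This dose can leave sediment bacteria substantially active, so pooling can't yet be decided. Add acetylene and no-ammonium treatments, and count bacterial and archaeal amoA at both ends of every incubation. Bacterial growth with nitrate production under octyne signals escape. In that case, jointly model each sediment's treatments, estimating its own surviving bacterial fraction, and pool only if the corrected archaeal rates agree.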